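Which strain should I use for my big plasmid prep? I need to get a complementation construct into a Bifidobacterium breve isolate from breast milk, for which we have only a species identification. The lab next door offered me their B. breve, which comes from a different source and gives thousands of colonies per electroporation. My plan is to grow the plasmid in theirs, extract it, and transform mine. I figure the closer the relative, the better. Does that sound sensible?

Best answer: Prepare it in dam⁻ dcm⁻ E. coli instead. Two B. breve strains can have quite different restriction–modification systems, and your neighbors' methylation could give you fewer colonies than unmethylated DNA would. Their high counts tell you little about what your isolate accepts. Use a Bifidobacterium donor only if it derives from your isolate with methylation intact or has been shown to be compatible. The size of the penalty is uncertain, so if you want to try theirs, compare equal amounts of both preparations in one batch of your cells, in triplicate, with a no-DNA control.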